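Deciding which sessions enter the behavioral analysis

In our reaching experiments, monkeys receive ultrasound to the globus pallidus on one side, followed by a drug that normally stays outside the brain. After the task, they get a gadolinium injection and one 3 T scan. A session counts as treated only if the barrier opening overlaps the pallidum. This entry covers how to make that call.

Perforating arteries run through this region, and they carry gadolinium during the scan.

1. Acquire T1-SPACE (3D variable-flip-angle turbo spin echo, TR 700 ms, TE about 6.4 ms), because moving blood fades while leakage stays bright.
2. Score overlap on that image. MPRAGE may hide a weak opening and exclude a good session. FLASH's flatter background is insufficient, since bright arteries could qualify a failed one.
3. Cross-check your initial sessions with gradient echo, because validation is sparse and other groups have had uneven success.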